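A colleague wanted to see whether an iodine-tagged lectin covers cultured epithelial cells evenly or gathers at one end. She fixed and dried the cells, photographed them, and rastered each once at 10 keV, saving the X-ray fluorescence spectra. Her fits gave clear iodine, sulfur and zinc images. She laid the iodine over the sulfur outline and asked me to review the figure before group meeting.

Element images like these are built pixel by pixel, as the beam excites several elements together and fitting separates their emission lines. My review therefore began with which exposure supplied each image.

Overlays can mislead when a cell is outlined near 5 keV and its label is mapped later at higher energy. Even a fixed, dried cell may contract during the first exposure, pulling label inside the recorded boundary while substrate marks stay put. Such experiments should take the label first, although laboratories differ on whether they see the effect.

She rastered each cell once. Iodine and sulfur at any pixel came from the same spectrum, so the cell had no opportunity to change between the two images. There is no scan order to correct and nothing to register. Her outline is already clear, so she needs no low-energy scan.

I told her to use the overlay as it stands and read the lectin distribution directly, with the usual glance at her photographs to confirm the cell shapes.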